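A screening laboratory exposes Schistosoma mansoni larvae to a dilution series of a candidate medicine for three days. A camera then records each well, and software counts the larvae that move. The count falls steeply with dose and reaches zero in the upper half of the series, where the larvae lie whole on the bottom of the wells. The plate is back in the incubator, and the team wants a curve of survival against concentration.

Begin with what the camera sees. A well holds N larvae, of which M are moving, P are alive but still, and D are dead:

N = M + P + D.

Survival is S = (M + P)/N. The camera supplies only M and the sum P + D, so

M/N ≤ S ≤ 1.

Equating survival with movement assumes P = 0. When nothing moves, S could be anywhere from zero to one. Refilming gives the same sum, and a low motility IC50 only locates the dose at which movement is halved. Neither separates P from D.

We therefore need a signal independent of movement. Living cells convert fluorescein diacetate into green fluorescein, whereas damaged membranes admit red propidium iodide. Wash the filmed larvae, apply both dyes under conditions validated for schistosomes, and confirm that solvent controls turn green and heat-killed larvae red. Then

viability (%) = 100 × green-only larvae / larvae examined.

List mixed staining separately. Plot this against dose, and label the camera's curve motility inhibition. Without staining, S remains undetermined.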